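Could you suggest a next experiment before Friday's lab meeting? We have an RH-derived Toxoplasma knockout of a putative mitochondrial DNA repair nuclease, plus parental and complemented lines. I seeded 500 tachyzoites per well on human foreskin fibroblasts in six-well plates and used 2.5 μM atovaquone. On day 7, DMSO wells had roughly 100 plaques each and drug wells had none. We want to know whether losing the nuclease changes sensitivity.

Keep that dose and run the treated plates to about day 12. Your knockout may be surviving but growing too slowly to clear fibroblasts within a week. A shorter exposure would only tell you about recovery after washout.

1. Seed as before, allow 4–5 hours for invasion, and aspirate. Add atovaquone or DMSO, on separate plates, and leave it on.
2. Keep scoring plates undisturbed. Examine treated spares at high magnification on days 5 and 7 for clusters of healthy vacuoles, which indicate survivors needing longer.
3. Fix one treated set on day 5, and the DMSO plates by day 7.
4. Fix the main treated plates for all three lines together around day 12. This timing comes from one mutant lineage, so check that your spares are countable first.
5. After methanol and crystal violet, count all plaques, however small. Report 100 × treated plaques / DMSO plaques per line, with both fixation days.

Many plaques on day 5 suggest resistance, while late ones alone suggest tolerance. Retest survivors from an unfixed well to check for rare mutants. Complementation may rescue only partly, because mitochondrial DNA damage can persist.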